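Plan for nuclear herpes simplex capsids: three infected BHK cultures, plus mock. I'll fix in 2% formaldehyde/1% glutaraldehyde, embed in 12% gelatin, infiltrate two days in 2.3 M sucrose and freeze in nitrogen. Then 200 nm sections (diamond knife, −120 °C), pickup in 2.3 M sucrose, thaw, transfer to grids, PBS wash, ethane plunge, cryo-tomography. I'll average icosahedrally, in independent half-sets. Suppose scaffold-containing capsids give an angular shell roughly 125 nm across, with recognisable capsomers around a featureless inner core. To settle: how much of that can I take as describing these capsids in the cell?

I'll follow a capsid through the preparation. The aldehydes crosslink its proteins, which may disturb flexible parts and fine detail but should preserve capsomer arrangement. Gelatin stays largely outside the cells. Sucrose draws water out initially, but fixed cells become permeable and the capsid is porous, so I expect little sustained osmotic load. It also prevents ice damage during nitrogen freezing.

The knife deserves more thought, because frozen sections can shorten by roughly a third along the cutting direction. If that persisted, a 125 nm shell would measure about 85 nm one way, and icosahedral averaging could disguise the distortion in both half-sets. However, these sections thaw on a sucrose droplet, where they spread and largely recover, and a crosslinked shell should spring back well. Severe residual flattening in randomly oriented particles would also smear the capsomers. With the expected diameter and recognisable capsomers, I think it is minor, which unaveraged particles can confirm. Cutting will truncate many capsids in a 200 nm section, so I would select complete ones.

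The PBS wash removes sucrose that would otherwise ruin contrast. It could extract loose material, but crosslinked scaffold enclosed in a shell should mostly remain. The grid supports the section, and ethane vitrifies it without drying or staining, so I see no major shrinkage step.

That leaves the averaging itself. Scaffold doesn't generally share the shell's icosahedral symmetry, so I would expect a smooth core even with perfect preservation.

I would therefore take the size, angular shape, capsomer lattice and presence of an inner core as describing these capsids in the cell, to the resolution achieved, consistent with B-capsids. I wouldn't infer that the scaffold lacks structure, or interpret fine side-chain detail or the unique portal vertex, which this average cannot show.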